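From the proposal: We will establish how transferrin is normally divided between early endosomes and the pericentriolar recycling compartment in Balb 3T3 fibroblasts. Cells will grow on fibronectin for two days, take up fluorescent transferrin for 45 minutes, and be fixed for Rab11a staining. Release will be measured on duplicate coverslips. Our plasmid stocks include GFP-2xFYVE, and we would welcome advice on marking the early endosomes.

Review: You want a description of normal cells, yet the marker to hand would spend two days attached to the machinery being described. A label that engages a working component can change its work, and if every sample carries it, the change passes for biology. Yeast prion researchers meet this when a tagged protein fragment, added only to follow aggregates, erases a mutation's effect on their size, possibly by attracting chaperones.

Your marker would occupy PI3P, the lipid that early endosomes need to supply the central compartment. You would overestimate their share of transferrin and underestimate the compartment's.

Expressed 2xFYVE acts much like an inhibitor of Vps34, the kinase that makes this lipid. Rab11a scatters and the pericentriolar compartment disappears. Your duplicate coverslips would give no warning, because transferrin still leaves at the usual rate, apparently straight from early endosomes. Choosing faint cells is no guarantee either.

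Please use untransfected cells and stain endogenous EEA1 after fixation. Locate centrosomes with γ-tubulin, collect confocal stacks, and calculate the three-dimensional overlap of transferrin with each endosome marker. Expect roughly 40% of it to overlap Rab11a.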